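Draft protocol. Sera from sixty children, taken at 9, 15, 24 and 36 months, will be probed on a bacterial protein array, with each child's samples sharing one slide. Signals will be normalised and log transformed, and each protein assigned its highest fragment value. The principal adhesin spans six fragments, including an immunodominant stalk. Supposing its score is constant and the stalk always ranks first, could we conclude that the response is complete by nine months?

Comments. Slide variation is the obvious worry in an age series, but keeping each child's samples together prevents it from being confounded with age.

More consequential is that six measurements are reduced to whichever is largest. Any such summary goes still once its leading component reaches a limit, even while the others are changing. The steadier the leader, the more trustworthy the score appears.

The stalk may already be at a plateau, or possibly saturating the assay, at the first visit. Antibodies to the other five fragments could then accumulate for two more years without affecting the score, and you would date maturity too early. This pattern has limited documentation, so it needs testing for your adhesin. However, a flat maximum with an unchanging top fragment cannot exclude it. Please add these steps before drawing the conclusion.

1. For each child, calculate Pearson correlations across visits for all fragment pairs, then average over pairs and children.
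2. Flag the adhesin if it is strongly bound yet correlates no better than proteins near background.
3. Plot all six fragments against age, and examine the raw stalk intensities for saturation.
4. If the stalk is high and flat while others change, sum the six log signals and divide by six at every age. Retain the stalk, which may carry the strongest real response.
5. Compare this trend with the maximum and the individual fragments. If it remains nearly flat, also present the stalk and the other five separately.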